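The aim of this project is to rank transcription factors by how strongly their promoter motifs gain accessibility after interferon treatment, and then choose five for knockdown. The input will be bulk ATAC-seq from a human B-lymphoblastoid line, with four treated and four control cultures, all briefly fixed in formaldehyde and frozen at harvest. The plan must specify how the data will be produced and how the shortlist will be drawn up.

**Design decision.** All eight samples will be tagmented at 55 °C. The ranking rests on promoter signal, and the customary 37 °C gives some of it away in fixed material. In lightly fixed human B-cell lines, 55 °C improves transcription start site (TSS) enrichment roughly 1.5-fold, a partial recovery of the loss from fixation. Native nuclei lose enrichment at that temperature and belong at 37 °C.

**Nuclei.** Cells will receive 1% formaldehyde for 10 minutes at room temperature, followed by 0.125 M glycine and a wash. Lysis will take 3 minutes on ice in resuspension buffer with 0.1% IGEPAL, 0.01% digitonin and 0.1% Tween-20.

**Reaction.** Each tube will hold about 20,000 washed nuclei in 6.6 µl PBS/0.04% BSA, 10 µl 2X Omni buffer, 0.2 µl 1% digitonin, 0.2 µl 10% Tween-20, 2 µl water and 1 µl Tn5, and will spend 30 minutes at 55 °C.

**Libraries.** We will add 60 µl Buffer EB with 0.067% SDS and 1.33 mg/ml proteinase K, then reverse crosslinks for 15 hours at 65 °C and 1,000 rpm. Column purification, PCR monitored in real time (around 10 cycles), and AMPure selection at 0.4X then 1.5X will follow.

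**Quality.** We will review TSS enrichment, mitochondrial fraction and fraction of reads in peaks side by side. The last is nearly insensitive to temperature in fixed nuclei and cannot reveal the improvement alone. Because the hotter reaction produces more mitochondrial reads, depth targets will be set in nuclear reads.

**Ranking.** The higher temperature moves coverage slightly away from enhancers and toward promoters, so contrasts will use only libraries made under this one condition. We will count fragments in a shared set of promoter peaks, estimate treatment effects across replicates, and score each motif against GC-matched promoters. The five expressed factors with the largest consistent gains in the 55 °C libraries will go forward to knockdown.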